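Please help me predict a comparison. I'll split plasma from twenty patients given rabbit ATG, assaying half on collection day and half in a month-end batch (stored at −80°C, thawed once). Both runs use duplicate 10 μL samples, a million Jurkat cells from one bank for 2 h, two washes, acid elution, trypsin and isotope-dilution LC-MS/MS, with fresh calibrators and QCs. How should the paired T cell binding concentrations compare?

This assay measures rabbit IgG that can still bind Jurkat cells, so storage would change the result only if it inactivated or aggregated an appreciable share of the antibody. IgG is a robust protein, and here it is dilute and surrounded by tens of milligrams per millilitre of plasma protein, which protects it at ice and tube surfaces. Damage is mainly a concern with repeated thawing or prolonged warmer storage. Up to a month at −80°C with one thaw should cause a change well below the assay's ordinary imprecision.

The remaining differences come from running on separate days, with small variations in cell number, washing and digestion. The common cell bank and fresh calibrators account for much of that.

Expect the twenty pairs to lie close to the line of identity, with a mean frozen-to-fresh ratio near 1. Most should agree within roughly 15–20%, with more scatter near the quantification limit and no consistent loss or gain in the stored samples.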